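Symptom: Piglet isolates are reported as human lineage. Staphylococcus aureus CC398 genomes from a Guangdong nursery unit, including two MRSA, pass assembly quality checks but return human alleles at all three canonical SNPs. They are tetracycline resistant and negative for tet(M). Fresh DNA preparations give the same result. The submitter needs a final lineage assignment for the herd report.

Likely cause: The SNPs detect only the classic livestock clade. A separate Chinese animal lineage types as human.

Remedy: Add Chinese animal genomes, including methicillin-susceptible ones, to a recombination-masked core-genome tree containing your isolates, regional workers, patients and international references. Locate the classic clade with the SNPs, then overlay host, SCCmec, resistance genes, scn, chp and sak.

Report regional livestock lineage for isolates that sit in a supported animal cluster and lack a complete immune evasion cluster. Finding tet(L), often with erm(B) and aac(6')-aph(2''), strengthens the call and would explain the resistance. Report human association for isolates grouping with human genomes, generally with immune evasion genes retained. Leave others unresolved.

Verification: Compare contemporaneous farm and hospital collections. Accept markers present in at least 70% of both isolates and sequence types from one setting and under 30% of both from the other. Hosts and genes should agree across the clade, and no single gene suffices.

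Caution: This lineage's frequency is poorly known, so check each herd separately.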